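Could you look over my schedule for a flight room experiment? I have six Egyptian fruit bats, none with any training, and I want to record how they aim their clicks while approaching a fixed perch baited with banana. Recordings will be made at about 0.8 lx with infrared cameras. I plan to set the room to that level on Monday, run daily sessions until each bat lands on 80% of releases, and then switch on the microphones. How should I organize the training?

Train the bats to criterion with the lights on first, and only then retrain them at 0.8 lx. Although they are nocturnal and echolocate, beginners may fail to learn a perch's location in light that is adequate once they know it. With a dim start, expect few or none to qualify within about a hundred trials each. They probably learn the room by sight, which reaches farther than sonar, and later fly largely from memory.

1. Set the room to about 28 lx. Fix the perch where it will stay, and mark the spot exactly.
2. Let the bats fly freely until they discover the banana. Put inaccessible banana elsewhere so that smell does not identify the perch.
3. Still in the light, release each bat from varied places, with three minutes of rest after landings. Continue until it reaches 80% success on two consecutive days.
4. Dim to 0.8 lx, move nothing, and retrain to the same standard. Give each animal as long as it needs.
5. Begin recording a bat only after that second pass. If it stalls, try more lit practice or gradual dimming, though neither remedy has been tested.

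Accept landings that follow several approaches, and tally direct ones separately. Trained bats circle more in dim light and land about four times in five, so demanding a clean first approach could exclude good animals.

Memory may also influence click direction. To check, move the perch about 15 cm on no more than one mid-session trial a day, and look for flights or clicks aimed at the old spot.

This advice rests on few animals, and a longer dim schedule might work, so follow your own learning curves. Lit training suits your question about practiced approaches, but would not suit one about learning without vision. Nor can you assume that the bats see nothing at 0.8 lx.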